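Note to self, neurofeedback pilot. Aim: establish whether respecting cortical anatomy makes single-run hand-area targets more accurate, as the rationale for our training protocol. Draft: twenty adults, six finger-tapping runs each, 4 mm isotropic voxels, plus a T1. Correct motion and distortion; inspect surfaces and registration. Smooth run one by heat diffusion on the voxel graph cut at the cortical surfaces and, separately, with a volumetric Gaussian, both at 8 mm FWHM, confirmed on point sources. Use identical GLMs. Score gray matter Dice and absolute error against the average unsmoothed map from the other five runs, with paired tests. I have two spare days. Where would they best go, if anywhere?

The reference is an average of unsmoothed maps, so it retains sharp peaks and edges. Suppose graph diffusion matches it better than the Gaussian does. That could mean anatomy kept signal from crossing the central sulcus, but the same result would appear if 8 mm were simply too much smoothing and the graph method disturbed the data less. Finger tapping gives strong activation, so even an untouched single run might beat both.

The point-source check rules out a gross mismatch in nominal width. It does not ensure that equal numbers of voxels are averaged. With 4 mm voxels and cortex about 3 mm thick, cutting the graph can leave thin chains and poorly connected voxels, so a kernel of the same width may pool far less data. The Gaussian also mixes in white matter and fluid, lowering amplitudes and inflating absolute error. Respecting anatomy could then win the paired test while giving worse targets than a narrower Gaussian or no smoothing at all.

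A tie would be ambiguous too. Voxels that straddle both sulcal banks have already mixed their signals, and any benefit of the cuts could be offset by weaker noise averaging. Such a result would apply only to this resolution.

Other concerns are already covered. The reference uses independent runs, so run one is not being scored against its own noise. Motion, distortion and registration are handled, and identical GLMs exclude modelling differences. More participants would only sharpen the same ambiguous comparison.

The two days should go to one extension that needs no extra scanning: score run one unsmoothed and with both methods across a few widths, such as 4, 6 and 8 mm, choosing each method's best width on the other participants and keeping the thresholding rule fixed. If graph diffusion beats both the unsmoothed map and the best Gaussian, it supports the anatomical rationale. If either simpler option does as well, the protocol should use that option and drop the claim that anatomy improves these targets.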